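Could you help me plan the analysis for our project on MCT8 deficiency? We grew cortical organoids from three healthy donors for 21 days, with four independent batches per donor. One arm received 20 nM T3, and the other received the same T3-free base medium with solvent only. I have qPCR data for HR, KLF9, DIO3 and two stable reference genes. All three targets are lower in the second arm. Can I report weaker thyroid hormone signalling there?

Most people would start with an ordinary relative expression analysis, and that is the right choice here.

Transcript direction becomes unreliable when organoids receive T3 for weeks together with a transport or deiodinase inhibitor, such as silychristin or iopanoic acid. Expression can then exceed the T3-only level, and inhibition has to be judged from hormone depletion in the medium. Your arms differ only in whether T3 was supplied, so there is no blockade to verify.

Go ahead as follows.

1. Average the technical replicates, and subtract the mean reference Ct from each target Ct to obtain ΔCt.
2. Within each batch, subtract the T3 arm's ΔCt from the solvent arm's ΔCt to obtain ΔΔCt.
3. Report fold change as 2^(−ΔΔCt), provided amplification efficiencies are close to 100%.
4. Do the statistics on the Ct scale, keeping arms paired and accounting for batches sharing a donor. Show each donor separately.

If the decrease is consistent, report weaker thyroid hormone signalling without added T3. Describe the condition as hormone deprivation, since that is what you manipulated.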